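A zebrafish immunologist would naturally assume that a cell glowing with the macrophage reporter mpeg1:mCherry is a macrophage. At larval tail wounds, however, some are neutrophils, another immune cell. Counting everything red inflates the macrophage total, and a neutrophil reporter in a second colour is needed to separate them.

Embryologists make a similar assumption about neurofilament-M, a traditional stain for retinal ganglion cells. In the early chick eye, precursors of the other neuronal classes briefly make it too, and swell the count. Both markers have reputations narrower than their expression, which bears on requests like this one.

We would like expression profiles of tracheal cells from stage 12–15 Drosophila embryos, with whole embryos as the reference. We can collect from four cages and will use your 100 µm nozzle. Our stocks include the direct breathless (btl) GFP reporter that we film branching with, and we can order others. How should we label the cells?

Whichever label you pick will be our sorter's whole definition of a tracheal cell. Any other lineage expressing it joins your sample, as neutrophils join the macrophage count, and its transcripts become false tracheal genes. You also have less recourse than someone counting cells, because pooled RNA cannot be rescored afterwards.

We advise against btl alone. It serves well in movies, where you recognise tubes by shape, but it labels amnioserosa, lateral ectoderm and endoderm as well as trachea and ventral midline. Expect trachealess to be enriched only around twofold, in a mixture that a midline control cannot resolve.

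Order a different enhancer, or a pair of labels that coincide only in trachea. Either needs validating, so list every fluorescent tissue in high-gain images of stages 12–15. Then book a pilot with several gate stringencies, and measure sorted-to-embryo ratios by qPCR for trachea, each listed tissue and an unlabelled one. Tracheal markers should clearly lead before you book the full sort.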